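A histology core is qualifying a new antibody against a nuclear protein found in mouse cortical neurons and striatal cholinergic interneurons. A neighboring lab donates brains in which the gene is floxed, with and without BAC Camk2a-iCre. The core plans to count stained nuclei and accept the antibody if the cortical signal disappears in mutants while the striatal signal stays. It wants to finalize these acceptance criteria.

First establish whether the intended positive control cells recombine: stain a driver-by-reporter cross for choline acetyltransferase (ChAT) and measure r, the reporter-positive fraction of striatal ChAT cells.

**Question 1. Why could the planned criteria reject a good antibody?**

They assume that Cre acts only in projection neurons. This line also reaches approximately 80% of striatal cholinergic interneurons, so a specific antibody should lose most of its striatal signal. Cre-negative tissue is the proper positive control.

**Question 2. What count should the core anticipate?**

Measure f, the ChAT-positive fraction of stained cells in controls. The fraction remaining is about 1 − f × r, provided the protein has cleared and other expressing cells are spared. With nearly exclusive cholinergic expression and efficient deletion, anticipate an 80–90% drop. That range is thinly documented and varies by locus, so confirm deletion independently before making it a cutoff.

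**Question 3. Would that drop mean the cells are missing?**

It need not. Compare ChAT cell density between genotypes. Preserved density shows that the interneurons are still present.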